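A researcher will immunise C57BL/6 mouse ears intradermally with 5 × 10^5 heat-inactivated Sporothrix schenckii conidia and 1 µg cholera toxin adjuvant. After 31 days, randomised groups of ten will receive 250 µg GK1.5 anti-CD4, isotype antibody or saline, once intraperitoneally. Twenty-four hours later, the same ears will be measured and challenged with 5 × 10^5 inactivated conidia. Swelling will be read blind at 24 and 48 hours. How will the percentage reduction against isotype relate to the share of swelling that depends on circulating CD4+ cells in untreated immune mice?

I first need to know which cells the antibody removes. If it also cleared memory cells in the immunised ear, the reduction would overstate the circulating contribution. But GK1.5 depletion relies largely on phagocytic clearance, which is fast in blood and lymphoid organs and much less efficient in skin. One dose a day before challenge should leave most ear cells present. Some may be coated, but memory cells depend less on CD4 engagement than naive cells do, so I expect a modest bias. Staining blood and ears from spare mice with a non-competing CD4 clone would check the selectivity.

I also wonder about innate swelling from the conidia. It occurs in every group and belongs in the total swelling being apportioned, so it only needs subtracting if the question concerns the antigen-specific part. The isotype antibody could shift the denominator, but that is unlikely, and the saline group would reveal it.

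I therefore expect the percentage reduction, calculated from each ear's increase over its prechallenge thickness, to approximate the share that depends on circulating CD4+ cells in untreated immune mice. That is their net contribution, including regulatory effects and cooperation with resident cells. The remainder includes innate swelling as well as any resident memory response.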